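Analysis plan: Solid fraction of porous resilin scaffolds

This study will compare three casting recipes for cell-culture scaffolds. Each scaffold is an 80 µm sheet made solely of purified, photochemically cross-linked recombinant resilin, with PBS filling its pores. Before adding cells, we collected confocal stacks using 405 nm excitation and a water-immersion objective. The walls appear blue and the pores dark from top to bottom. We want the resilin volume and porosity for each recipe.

These images arise because cross-linking joins tyrosine residues in resilin, and the resulting links fluoresce blue. The confocal records this emission plane by plane, so each voxel reports whether fluorescent material occupies that position.

Equating blue signal with resilin becomes unreliable when chitinous cuticle is also present in bulk, as in the pleural arches of adult froghoppers and planthoppers. Cuticle emits blue at 405 nm too, and the resilin must then be distinguished by staining with Acridine Orange. Our scaffolds contain only resilin and buffer, and their walls are visible at every depth. There is no second solid to confuse with the protein, so we will segment the existing autofluorescence directly.

1. We will code the files so that the analyst does not know which recipe produced each scaffold.
2. We will crop every stack to an equally sized box inside the sheet, so that surrounding buffer is not counted as pore space.
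3. We will subtract the background measured in large pores.
4. We will apply the same automatic thresholding rule to all stacks and label voxels above the threshold as resilin. Overlays near the top, middle and bottom will be inspected to confirm that the mask follows the walls.
5. We will calculate resilin volume as the number of labelled voxels multiplied by pixel area and z-spacing. The recorded spacing will be used, because the immersion water closely matches the buffer's refractive index.
6. We will divide resilin volume by box volume to obtain the solid fraction. Porosity is one minus that fraction.
7. We will repeat the calculation with thresholds 10% higher and lower, and report whether the ranking of recipes changes.
8. We will average fields within each scaffold and compare recipes using independent castings as replicates, reporting differences with confidence intervals.

The blue volume will be reported as the volume of hydrated resilin.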